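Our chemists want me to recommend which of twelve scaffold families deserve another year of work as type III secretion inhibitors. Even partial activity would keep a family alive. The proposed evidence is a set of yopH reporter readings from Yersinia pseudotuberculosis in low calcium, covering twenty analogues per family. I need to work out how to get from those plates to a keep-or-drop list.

The natural first move is to rank families by reporter decrease and confirm secretion for the leaders. That could cost us a useful series, because a compound can reduce secretion by 30–50% without moving this reporter. A family of such compounds would look dead, and confirming the leaders would never expose the mistake.

I need secretion values for all 240 analogues. I'll treat the YopM–β-lactamase strain, spin, and assay the supernatants with nitrocefin against DMSO controls. After excluding toxicity and enzyme inhibition and confirming on gels, I'll rank the families by secretion.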